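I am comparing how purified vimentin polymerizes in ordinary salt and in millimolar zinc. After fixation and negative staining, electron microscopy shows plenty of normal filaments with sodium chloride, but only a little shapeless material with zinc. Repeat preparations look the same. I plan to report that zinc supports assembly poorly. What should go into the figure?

That report could label extensive assembly as failure. Zinc can drive vimentin into very large bundles that rarely show up on grids, possibly because blotting and washing remove them.

Before making the figure, mix equal drops of 10 µM protein and twice-final ZnCl₂ on a microscope slide, including a 2.5 mM final condition. Apply a coverslip, keep it wet for 15 minutes at room temperature, and examine it unwashed by differential interference contrast. Confirm any fibres in a repeat containing fluorescent vimentin. Present those images for zinc, with electron micrographs for sodium chloride.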